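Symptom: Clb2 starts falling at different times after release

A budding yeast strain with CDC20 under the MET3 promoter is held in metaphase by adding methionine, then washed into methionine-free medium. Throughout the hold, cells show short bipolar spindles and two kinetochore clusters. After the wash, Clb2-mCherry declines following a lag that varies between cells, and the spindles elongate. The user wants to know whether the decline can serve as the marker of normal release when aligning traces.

Diagnosis: The decline is a suitable marker here. It becomes misleading when yeast are washed out of a long treatment with a microtubule poison such as nocodazole. Those cells must recapture their kinetochores, and often begin destroying Clb2 while Mad2 is still localized, so their exit cannot be equated with checkpoint satisfaction.

These cells kept bipolar spindles and clustered kinetochores during the hold. They were waiting for Cdc20 with their attachments already made, and the wash started no period of recapture. Some variation in lag is expected, because each cell has to turn the promoter back on and make enough Cdc20 to activate APC/C.

Action: Proceed with the ordinary alignment. Measure mean Clb2 over the mother and its bud, correct for background, and smooth the curve. Set time zero where the signal begins to decrease continuously, and note any cells that never release. There is no need to add Mad2 imaging. If the lags are inconveniently long, wash more thoroughly, since leftover methionine keeps the promoter repressed.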